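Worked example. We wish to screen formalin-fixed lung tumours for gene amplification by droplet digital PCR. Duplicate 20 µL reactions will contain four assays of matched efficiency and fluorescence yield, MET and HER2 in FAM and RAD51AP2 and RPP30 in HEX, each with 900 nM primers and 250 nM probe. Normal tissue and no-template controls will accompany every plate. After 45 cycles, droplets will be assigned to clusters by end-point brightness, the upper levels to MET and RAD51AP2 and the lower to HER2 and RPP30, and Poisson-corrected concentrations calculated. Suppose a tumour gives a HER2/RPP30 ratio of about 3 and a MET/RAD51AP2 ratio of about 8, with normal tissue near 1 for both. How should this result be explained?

Start with what makes a droplet bright. After 45 cycles, its fluorescence mainly reflects how much probe has been cleaved, with little memory of starting copy number. Two targets in one colour separate only if their plateaus differ, usually because you deliberately use different probe or primer concentrations. Yours have the same concentrations, efficiency and yield, so MET-only and HER2-only droplets will fall together, as will the two references in HEX.

You can still see two levels, because a droplet containing both targets cleaves both probes and is brighter. Your lower FAM cluster is then MET or HER2, and the upper is MET plus HER2. Normal tissue gives about 1 for both ratios because the same thing happens symmetrically in HEX, so that control cannot reveal the error.

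At low occupancy, with normal references, the lower ratio is roughly the average of the two genes' fold changes and the upper is roughly their product. If MET were entirely normal and HER2 amplified fivefold, you would read about 3 and 5, falsely calling MET amplified. Your 3 and 8 would fit gains of roughly twofold and fourfold, with no way to say which gene has which. Even that is tentative, because formalin damage produces dim droplets that blur the levels, and reference loss would inflate the ratios.

I would read this as an excess of combined MET and HER2 over the references, probably a gain of at least one, and would not report eightfold MET and threefold HER2 amplification. Rerun the tumour as separate duplexes, MET with RAD51AP2 and HER2 with RPP30. To keep the single-well format, give each same-colour pair different probe concentrations, for example 250 and 100 nM, and establish the single- and double-positive cluster positions with individual assays and known amplified samples, including fixed material.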